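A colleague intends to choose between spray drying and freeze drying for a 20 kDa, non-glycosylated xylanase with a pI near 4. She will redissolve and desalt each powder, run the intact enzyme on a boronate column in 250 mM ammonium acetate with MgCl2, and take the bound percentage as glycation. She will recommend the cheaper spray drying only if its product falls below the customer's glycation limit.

She should first switch to magnesium-free 100 mM ammonium acetate, pH 8.6, and include undried, unstressed enzyme. In a protein of this kind, both stronger buffer and magnesium are known to enlarge the unstressed bound peak, likely exaggerating glycation. If hers responds similarly, she could reject an acceptable process. The weaker buffer misses little of that protein's glycated form.

She should compare unstressed and heat-glycated enzyme in duplicate at 100 and 250 mM, eluting with 400 mM sorbitol. If 100 mM reduces control binding to a few percent and preserves a clear, repeatable gap, she should choose the dryer using that buffer.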